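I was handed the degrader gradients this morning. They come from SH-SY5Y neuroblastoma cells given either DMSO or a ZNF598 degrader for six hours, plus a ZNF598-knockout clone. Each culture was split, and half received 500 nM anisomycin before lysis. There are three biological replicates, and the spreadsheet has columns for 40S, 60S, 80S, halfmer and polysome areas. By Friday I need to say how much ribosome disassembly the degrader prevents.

My instinct is to use 60S and halfmers, since splitting could leave both behind. But anisomycin induces halfmers without ZNF598, perhaps as stalled initiation complexes, although that is unproven. If unchanged halfmers supplied half my score, a perfect degrader would read only 50%. That column gets reported by itself.

What should fade is the drain of polysomes into 60S and 80S, so I need all three columns. Successful degradation should leave stressed cells with more polysomes, less 60S and less 80S than DMSO does.

I will divide each area by the ribosomal total and subtract the matching unstressed value to get Δ. Then I will calculate 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout), using the knockout's measured response. I will average the columns where the controls differ convincingly, with error bars across biological replicates.

The composite has not been validated for acute degradation, so I want the three estimates to agree. I will also look for shifted baselines and request degrader-treated knockout cells, where an on-target effect should disappear.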